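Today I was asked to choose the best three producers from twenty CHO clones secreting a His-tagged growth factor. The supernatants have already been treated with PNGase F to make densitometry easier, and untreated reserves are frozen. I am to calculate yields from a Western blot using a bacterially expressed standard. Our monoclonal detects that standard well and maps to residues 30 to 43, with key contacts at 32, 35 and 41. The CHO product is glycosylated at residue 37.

I need to establish that the standard and samples present the same epitope. The bacterial protein has asparagine at 37, whereas digestion leaves aspartate wherever that site carried a glycan. Good detection of the standard only shows that sugar is unnecessary. A negative charge between the contacts could still leave my sample lanes blank. I might then discard excellent clones, or favor those that leave the site unoccupied.

I will therefore calculate yields using the His tag, after confirming that it is distant from the glycans, with a tagged standard in the linear range.

First I will blot equal digested and reserved portions with both antibodies. I will also stain the digests, with enzyme alone alongside so that I do not count PNGase F near 35 kDa as product. If stain and tag persist while the monoclonal signal disappears, recognition has failed. If both blots fail, I will check transfer, and an absent stained product would suggest loss.

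This behavior has little published support to generalize from, so that paired test will decide whether our monoclonal is usable.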